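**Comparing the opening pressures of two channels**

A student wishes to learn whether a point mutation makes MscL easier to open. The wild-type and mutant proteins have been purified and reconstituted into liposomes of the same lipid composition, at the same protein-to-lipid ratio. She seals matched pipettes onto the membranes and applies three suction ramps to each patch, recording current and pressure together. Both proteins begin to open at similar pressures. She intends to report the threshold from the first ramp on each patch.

Read each threshold as the measured pressure at the first clear channel opening, just as the student intends. The first ramp is a sound measurement in this preparation.

First ramps can mislead in cell-attached patches on mammalian cells. There, early suction often evokes small partial responses, probably because the cytoskeleton resists stretch, and a difference between variants may emerge only after repeated cycles. Liposomes made from lipid and purified protein have no cytoskeleton. There is thus no reason to condition these patches or to set their early responses aside.

The ordinary analysis has five steps.

1. Confirm from the records that pipette size, holding voltage and ramp rate were comparable for both proteins. Geometry matters because the same suction produces more tension in a patch with a larger radius of curvature.
2. Exclude recordings in which the seal failed or the current did not return to baseline after release.
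3. With the protein's identity concealed, mark the first opening on the first ramp and read the pressure at that instant.
4. Use the other two ramps to check that the recording is repeatable.
5. Compare the groups using one value per independently patched liposome. Report the difference with its confidence interval, and confirm it in separate reconstitutions.

If an approximate tension is required, calculate τ = γ + rP/2. Here γ is the membrane–glass adhesion tension of 1.6–3.7 mN/m, r is approximated by the tip radius, and P is suction, with 1 mmHg equal to 133 Pa.

Should the thresholds remain similar, the student can conclude that the mutation has no detectable effect on opening pressure in this lipid mixture. The confidence interval shows how large a shift could have gone unnoticed.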